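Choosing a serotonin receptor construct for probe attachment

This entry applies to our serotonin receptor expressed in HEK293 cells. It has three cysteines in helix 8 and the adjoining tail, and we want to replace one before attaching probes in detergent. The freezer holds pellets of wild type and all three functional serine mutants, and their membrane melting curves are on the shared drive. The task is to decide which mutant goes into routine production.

Cysteines around helix 8 are common palmitoylation sites, and the existing curves describe only receptor in a bilayer. A mutant lacking palmitate can look sound there and fail in detergent, while an apparently fragile neighbor purifies well.

1. Purify all four proteins at small scale, because shortlisting could discard the best one. Use the final detergent with equal ligand and cholesteryl hemisuccinate, since both affect stability.

2. Incubate near 41 °C, adjusting until wild type loses activity measurably. Ice samples at intervals and assay G protein activation. Divide each background-corrected value by its time-zero value so that yield does not influence the ranking.

3. Map palmitate by tandem mass spectrometry, because neither position nor melting behavior identifies the site. Search tryptic or chymotryptic digests for +238.23 Da on cysteine. Leave out reduction and alkylation to protect the thioester, and treat nondetection as inconclusive.

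4. Select the mutant that lasts best in detergent and retains the acylated residue, even if the shared curves disagree.

5. Verify survival under the real experimental conditions, because this guidance rests on a single receptor and detergent system.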